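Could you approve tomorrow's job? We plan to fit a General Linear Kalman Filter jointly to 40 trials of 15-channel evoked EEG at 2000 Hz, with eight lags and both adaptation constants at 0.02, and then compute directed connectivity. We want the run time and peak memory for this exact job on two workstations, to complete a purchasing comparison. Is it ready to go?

You have many coefficients being revised very quickly. Such estimators tend to follow noise, which matters whenever someone interprets the estimates. At your rate and constants, a joint fit can match the EEG closely and still miss the driving channel. Anyone seeking that channel should fit each trial and average the connectivity, accepting later peaks, or else downsample or greatly reduce the constants.

You, however, will report only seconds and gigabytes. The filter performs the same matrix operations on arrays of the same size whether the connections are real or spurious. Your network may well be wrong, but that cannot change which workstation wins. Run the joint fit as written on both machines.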